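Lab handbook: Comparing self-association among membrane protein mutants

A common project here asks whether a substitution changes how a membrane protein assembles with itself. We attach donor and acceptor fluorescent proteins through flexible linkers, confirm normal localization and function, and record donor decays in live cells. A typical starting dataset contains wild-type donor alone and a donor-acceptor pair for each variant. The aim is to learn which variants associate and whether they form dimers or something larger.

1. **In every session, transfect each variant both as donor alone and with its matching acceptor.** This step matters most. A mutation far from the tag can come with a baseline lifetime shift as large as the FRET effect, despite normal trafficking and signaling. The cause and frequency of such shifts are unknown, so the wild-type baseline cannot be assumed to apply. Include a non-interacting membrane pair to measure crowding.

2. **Compare the donor-only lifetimes first, keeping compartment and settings identical.** If one falls outside replicate scatter, verify the construct and record its emission spectrum. Altered emission means revisiting crosstalk, detection corrections and the Förster radius. Share a reference only if baselines agree to well within the effect you seek.

3. **Calculate E = 1 − τDA/τD within each variant.** Use its amplitude-weighted lifetimes with acceptor (τDA) and without (τD). Borrowing a reference understates FRET when the true baseline is longer and overstates it when shorter. Raw lifetimes therefore cannot establish lost association, and negative efficiencies suggest a mismatch.

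4. **Titrate donor to acceptor from 1:1 to 1:40.** Measure actual expression, keep surface density low and compare with the crowding control, because chance neighbors also quench.

5. **Pool membrane photons and divide each variant's normalized decays: ε(t) = fDA(t)/fD(t).** Per-cell averages lack the necessary information. Fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), where xᵢ is the donor fraction with transfer rate kᵢ. Account for the instrument response and add components only as residuals require. The plateau estimates the fraction without detectable FRET.

6. **Plot the active donors' efficiency, Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, against acceptor fraction.** Dimers give roughly constant efficiency as the active fraction grows. Rising efficiency suggests larger oligomers if crowding is excluded, so a mutant with less FRET may still dimerize.

7. **Confirm independently, for example by co-immunoprecipitation.** Exact stoichiometry remains model-dependent.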